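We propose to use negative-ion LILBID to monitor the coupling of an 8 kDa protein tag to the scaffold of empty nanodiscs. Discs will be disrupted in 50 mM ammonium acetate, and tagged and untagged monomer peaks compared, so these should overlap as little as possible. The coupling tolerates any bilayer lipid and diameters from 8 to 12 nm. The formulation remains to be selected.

That last decision determines how much material stays on your analyte. The natural approach is to avoid strongly bonding groups, but this achieves little if the attachment is mainly through another surface. Scaffolds mostly contact tails, which probably explains why neutral phosphatidylcholine (PC) is no cleaner. Its adducts could spread each peak by more than the tag's mass, concealing incomplete coupling.

Anionic and hydrogen-bonding headgroups do not increase the count. Dioleoyl PC, phosphatidylglycerol (PG) and phosphatidylserine each leave about twenty lipids, and PC stays high with all chains tested. Dimyristoyl PG roughly halves this, and the smaller scaffold removes another four or five.

Please specify 8 nm dimyristoyl PG discs. Verify homogeneity by size exclusion, fix the laser energy once monomer adducts resolve, and confirm that the untagged peak is comfortably narrower than 8 kDa.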